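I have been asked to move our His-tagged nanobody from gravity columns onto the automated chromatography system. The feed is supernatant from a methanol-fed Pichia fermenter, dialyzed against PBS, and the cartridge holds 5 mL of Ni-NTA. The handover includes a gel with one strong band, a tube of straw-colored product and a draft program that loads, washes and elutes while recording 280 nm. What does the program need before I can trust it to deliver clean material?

Above all, I need a wash with 1% lauryldimethylamine N-oxide (LDAO) while the nanobody is still bound. That straw color is probably Pichia pigment clinging to the protein. The gel misses it, the 280 nm trace cannot distinguish it, and extra salt or imidazole won't dislodge it. Our Triton X-100 won't either.

Everything goes into 20 mM Tris, 150 mM NaCl, pH 8.0. I'll program 100 mL with 20 mM imidazole, 100 mL with LDAO (20 column volumes), 150 mL of plain buffer to flush out detergent (30 volumes), and elution with 300 mM imidazole.

I expect little protein loss, but the evidence covers only a few related nanobodies, so I'll start with small runs with and without LDAO. I'll scan both at equal protein concentration against elution buffer, looking for the broad 400 nm hump to vanish and leave nothing between 350 and 500 nm. I should also run the detergent wash on a gel and compare antigen binding. If binding suffers, I'll try 0.1–0.5% and rescan, since that may be too weak.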